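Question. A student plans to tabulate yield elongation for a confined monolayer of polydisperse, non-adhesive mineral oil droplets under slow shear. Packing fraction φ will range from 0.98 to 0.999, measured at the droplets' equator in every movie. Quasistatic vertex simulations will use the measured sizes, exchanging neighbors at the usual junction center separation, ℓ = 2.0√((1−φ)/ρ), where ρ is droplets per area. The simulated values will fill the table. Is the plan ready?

Model answer. Unnoticed differences in packing would distort yielding, but measuring φ in every movie covers that. The untested step is the use of an ideal geometric limit to decide when a real event occurs. A sample can be deformed at leisure while its components change abruptly, and any that go early will relieve strain which the model continues to accumulate.

The coefficient 2.0 describes ordered, identical droplets whose contacts shrink until the junctions at their ends touch. Real contacts in dense, confined emulsions can vanish while about one junction width remains flat, even between non-adhesive droplets. Why they do so is unknown. The simulation will yield too late, and the table will overstate how far the droplets stretch.

The plan is ready only once that rule has been tested against images and yielding. The student should track many contacts, identify the onset of rapid collapse, and vary both frame rate and shear rate. Next, she should obtain yield elongation from triangulated droplet centers, fit the coefficient to it at matching strain amplitude, and compare the resulting cutoff with the imaged onset. A value near 4.4 is plausible, though it depends on the system and model. Since these simulations become unreliable at the large cutoffs needed as φ falls toward 0.98, the wetter entries should come from direct imaging.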